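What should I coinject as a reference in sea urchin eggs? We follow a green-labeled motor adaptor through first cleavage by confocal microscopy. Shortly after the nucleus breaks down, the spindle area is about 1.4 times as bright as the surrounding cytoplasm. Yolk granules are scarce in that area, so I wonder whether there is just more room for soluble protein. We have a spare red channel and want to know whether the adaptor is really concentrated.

The customary choice is a dextran of matching size, but dividing by it assumes that it only fills available space. In C. elegans embryos that assumption fails. Dextran collects in the spindle region after envelope breakdown, with similar timing across sizes, while polyethylene glycol (PEG) does not. If your reference collected 1.4-fold, your entire signal would disappear in the division.

Pick the polymer first, starting with nonreactive rhodamine-PEG, and then find a size that intact nuclei exclude. The worm evidence is limited and may not carry over to an urchin's open mitosis, so inject PEG, dextran and free GFP into separate eggs. PEG's spindle-to-cytoplasm ratio should settle near one and agree with GFP's final level. If it exceeds GFP, try another dye or polymer. If both are equally raised, yolk exclusion may be contributing.

With a tracer that passes, mask the centrosomes and calculate spindle intensity over concurrent cytoplasmic intensity in each channel. After the tracer plateaus, divide the adaptor ratio by the PEG ratio, and show the uncorrected curves too. A value above one supports enrichment without proving specific binding.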